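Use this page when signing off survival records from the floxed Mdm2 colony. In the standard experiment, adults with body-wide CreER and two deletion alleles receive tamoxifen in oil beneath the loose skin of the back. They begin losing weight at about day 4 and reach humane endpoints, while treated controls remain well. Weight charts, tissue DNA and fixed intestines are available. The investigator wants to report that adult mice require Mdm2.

Records like these arise when deletion removes the main restraint on p53, which then arrests or kills cells in tissues such as the intestinal lining. A misleadingly similar picture can appear when a survivable allele merely primes p53 and tamoxifen in oil is injected into the abdomen. Here the oil went under the skin, so that interaction is absent. Make the ordinary comparison with controls.

1. Check genotypes and dosing sheets. Mutants and controls should have received the same stock on the same schedule, so that treatment differences cannot explain the outcome.

2. Confirm that the controls include Cre-positive mice with wild-type Mdm2. Their health shows that tamoxifen and active Cre are insufficient to produce the illness.

3. Run allele-specific PCR on the stored DNA, including intestine and spleen. This establishes that the deletion occurred in the affected animals.

4. Stain sections for p53 and p21. Increases in both connect the deletion to activation of the expected pathway.

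5. Have someone unaware of genotype score the intestines for crypt loss, cell death and villus damage. Blinding keeps expectations from influencing the grades.

6. Express each weight as a percentage of that mouse's starting value, and plot it against days since the first dose. Individual curves reveal whether onset was consistent.

7. Plot time to humane endpoint by genotype, using the same criteria for every group. Document unrelated removals separately so they are not attributed to the deletion.

8. If these checks agree, approve the conclusion that complete Mdm2 loss is lethal in adults. State the dose, vehicle and route in the methods. No repeat with a different delivery method is needed.

9. Keep the claim to loss of the whole protein. Deletion removes all of its functions together, so it cannot show that ligase activity alone is indispensable.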